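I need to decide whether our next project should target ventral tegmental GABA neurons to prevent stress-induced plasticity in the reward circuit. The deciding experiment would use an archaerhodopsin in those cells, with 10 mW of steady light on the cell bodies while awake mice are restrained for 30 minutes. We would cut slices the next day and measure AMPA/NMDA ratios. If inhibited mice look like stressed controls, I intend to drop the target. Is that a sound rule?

A quick negative could discard a useful target if the neurons escaped inhibition for most of the restraint. In the preparation you describe, eArch3.0's influence on accumbens oscillations ebbs over one minute. That of the halorhodopsin eNpHR3.0 continues for the full 30 and changes subsequent behavior. A slice cut the next day cannot tell you how long your inhibition lasted.

Build the experiment around eNpHR3.0, with continuous 532 or 561 nm light at 10 mW and equally illuminated fluorophore-only controls.

Experience with these opsins differs from lab to lab, so first record light-responsive units in a few restrained mice. Divide their firing early in the light, late in the light and just afterward by their light-off firing under restraint. Record spikes for this, since field potentials would mislead you if the oscillation can return while the cells are still inhibited. Should suppression weaken or firing overshoot afterward, try briefer light or validate another inhibitor.

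Let an unchanged AMPA/NMDA ratio count against the target only after you have confirmed suppression for the whole half hour.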